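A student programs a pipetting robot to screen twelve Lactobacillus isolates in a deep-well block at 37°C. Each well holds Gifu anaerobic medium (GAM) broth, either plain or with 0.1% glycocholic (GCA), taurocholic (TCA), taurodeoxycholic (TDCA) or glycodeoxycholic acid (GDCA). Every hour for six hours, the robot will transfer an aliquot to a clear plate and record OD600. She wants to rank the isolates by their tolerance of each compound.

**What could a ranking taken straight from the export get wrong?**

It could mistake failed transfers for differences in tolerance. GAM cultures with 0.1% GDCA can slowly solidify, so later aliquots may not represent their wells. Blank subtraction cannot repair this, and plating those aliquots inherits the fault.

**How should she change the block?**

She should lower GDCA to 0.05% and leave the others at 0.1%. That includes TDCA, which remains usable despite having the same deoxycholate core. She can then rank isolates within each compound by 100 × treated OD600 / plain-broth OD600, both blank-corrected. Comparing toxicity between compounds calls for extra wells with each at about 1 mM.

**How can she tell that the new layout works?**

Evidence for the gelling is thin, so she should rehearse all six hours with inoculated and sterile wells, pipetting by hand hourly to check flow. Any condition that thickens needs a lower dose and another rehearsal. Its readings must be discarded, since even the direction of their error is unknown.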